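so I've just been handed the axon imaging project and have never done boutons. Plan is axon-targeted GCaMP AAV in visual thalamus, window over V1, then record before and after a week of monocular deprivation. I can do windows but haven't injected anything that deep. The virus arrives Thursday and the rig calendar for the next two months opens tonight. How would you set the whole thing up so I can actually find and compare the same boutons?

Build it around two baseline sessions a week apart, so each mouse shows how much boutons change without deprivation. Tonight, book weeks four to seven after injection, allowing about two hours per mouse per session and a spare week for delays.

1. Before Thursday, practise dye injections with someone experienced and check them in sections. Adult mouse dLGN is roughly 2.3 mm posterior to bregma, 2.1 mm lateral and 2.5 mm below the pia.
2. Aliquot the virus and store it at −80°C. Inject 100–200 nL over five minutes, wait ten before withdrawing, then fit the window. Start with four to six mice.
3. At week four, check expression and map binocular V1. Choose sparse fields in layer 1 or upper layer 2/3, saving vessel images and local z-stacks.
4. Record baselines at weeks five and six, testing each eye separately, at about 0.2 µm per pixel and 15–30 Hz. Close the contralateral eye, check the sutures daily, and record on reopening at week seven.
5. Keep head angle and power constant, and align live to the reference image. Match boutons by axon shape, since silent ones can look lost, and group those sharing an axon.
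6. Confirm targeting histologically, because neighbouring LP also projects to V1.

If boutons are too dim to relocate, co-express a red structural marker. If they're too crowded, use Cre-dependent GCaMP with dilute Cre.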